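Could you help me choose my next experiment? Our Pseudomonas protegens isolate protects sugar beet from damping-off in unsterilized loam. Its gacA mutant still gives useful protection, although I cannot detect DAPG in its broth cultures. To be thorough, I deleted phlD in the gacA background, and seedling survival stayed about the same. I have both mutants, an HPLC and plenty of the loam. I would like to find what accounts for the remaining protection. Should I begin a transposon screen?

Before screening, delete phlA in your gacA strain, because DAPG is still a candidate. PhlD makes phloroglucinol, and PhlABC converts that to DAPG. Your double mutant retains the converting enzymes, and losing GacA may leave enough of their activity to use phloroglucinol from the loam, the roots or neighboring microbes. Broth without that precursor would not reveal this, and neither would more pots of the same strains.

1. Make the phlA deletion in frame, so that the neighboring genes remain expressed. Use the gacA background, since that is the protection you want to explain.
2. Compare gacA, gacA phlD and gacA phlA side by side in the unsterilized loam, with untreated seeds as the disease control.
3. Grow all three on agar with and without phloroglucinol. Start at 50 µg/mL and confirm that this dose alone inhibits neither the bacteria nor your test organism. Include solvent and phloroglucinol-only plates. Measure inhibition, and measure DAPG by HPLC.
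4. Interpret pots and plates together. If only the phlA deletion reduces protection, and feeding restores DAPG and inhibition in the other two strains alone, DAPG is probably being made from outside precursor. If both deletions reduce protection, internal synthesis is likely. If neither does, DAPG is probably dispensable here, and your screen becomes a sensible next move.
5. Complement phlA and count bacteria on roots, so that you do not mistake poor colonization for loss of the antibiotic. Assay the rhizosphere for phloroglucinol and DAPG. If you test a neighbor as the supplier, use one that cannot make DAPG itself.

The evidence for this route is narrow, and production in soil has been inferred from mutants without identifying the precursor's source. Your loam therefore needs its own test. Meanwhile, report that phlD is dispensable and that DAPG's contribution remains open.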